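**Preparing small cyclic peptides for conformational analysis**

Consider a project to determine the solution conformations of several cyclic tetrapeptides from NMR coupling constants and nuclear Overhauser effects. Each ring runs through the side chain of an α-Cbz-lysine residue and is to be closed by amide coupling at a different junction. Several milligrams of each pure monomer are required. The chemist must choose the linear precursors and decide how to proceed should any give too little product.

A common response to a reluctant cyclization is to place a removable substituent on whichever amide is easiest to reach. Different amides, however, can give opposite outcomes. In Cbz-protected, 12-membered syringolin B-type lactams closed by phosphonate olefination in solution, 2,4-dimethoxybenzyl (Dmb) on the lysine ε-nitrogen raises yields from 20–60% to approximately 80–90%. On the amide adjoining the aldehyde, it abolishes closure in at least one precursor.

Neither effect has been established for peptides closed by amide coupling. Nor does every ring need help, since the more unsaturated syringolin A ring is reported to form in about 80% yield unaided. The ε-nitrogen is thus a candidate to be tested as follows.

1. Cyclize a little of the ordinary precursor. If it supplies enough monomer, keep that route.
2. If closure is poor, treat α-Cbz-lysine with 2,4-dimethoxybenzaldehyde (1.2–1.3 equivalents), acetic acid (1.1 equivalents) and NaBH₃CN in methanol at 40 °C overnight. The quantity of reductant is left to the operator.
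3. Acylate the alkylated ε-amine with the neighbouring residue, confirm that this hindered coupling is complete, and finish the chain.
4. Cyclize the ε-Dmb and ordinary precursors in parallel on a small scale, matching concentration, reagents and time.
5. Add a known amount of internal standard to each crude product and record a quantitative NMR spectrum. Moles of product equal moles of standard multiplied by the product-to-standard ratio of integrals per proton. Divide by moles of precursor to obtain the yield.
6. Use LC-MS to distinguish monomer from cyclic dimer, whose NMR spectrum can look very similar.
7. Check that any Dmb product survives 9:1 TFA/thioanisole at 50 °C for 4 hours, which also removes Cbz. Dmb must come off before conformational measurements because it replaces an amide proton.

Scale up the ε-Dmb route for those tetrapeptides where it gives clearly more monomer, and prepare the others without it.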